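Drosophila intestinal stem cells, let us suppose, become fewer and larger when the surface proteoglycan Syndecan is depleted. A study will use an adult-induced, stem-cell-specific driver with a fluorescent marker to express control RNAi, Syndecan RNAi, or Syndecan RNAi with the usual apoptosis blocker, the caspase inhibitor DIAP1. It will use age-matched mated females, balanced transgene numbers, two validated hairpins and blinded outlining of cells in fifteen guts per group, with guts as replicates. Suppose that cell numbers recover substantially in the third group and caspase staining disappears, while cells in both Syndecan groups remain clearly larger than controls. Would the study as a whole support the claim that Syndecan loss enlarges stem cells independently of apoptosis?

What gets measured is the outline of each fluorescent cell still present in the gut. Could the size difference be a measurement or RNAi artefact? Blinding, guts as replicates and two hairpins make that unlikely, and balanced transgene numbers mean the rescue should not reflect diluted driver activity.

Could death be continuing despite DIAP1, or leaving cells stuck in a growth-promoting undead state? That state is a concern with p35, which blocks effector caspases while leaving the initiator Dronc active. DIAP1 inhibits Dronc too. With staining gone and numbers substantially restored, I accept that apoptosis was suppressed, and selective loss of small cells becomes a poor explanation for the enlargement.

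But are the large fluorescent cells still stem cells? The driver tells me where the marker was made, and fluorescent protein can persist after a cell changes fate. In this gut, stem cells become enteroblasts, which grow and endoreplicate on their way to becoming enterocytes. If Syndecan loss pushed cells along that route, I would see fewer, larger marked cells without any enlargement of true stem cells. Specificity in a normal gut cannot exclude that.

Does the third group settle it? Caspases also cull surplus enteroblasts, so inherited DIAP1 could preserve larger, differentiating daughters that still carry the marker. Counts would recover, caspase staining would vanish and average size would stay high, exactly as supposed. That group also differs from the control in two ways, and without DIAP1 alone I cannot tell how much of its size comes from Syndecan loss. Independence requires a size difference between groups that both have apoptosis blocked.

The study would be suggestive, but I am fairly sure it falls short of the claim as worded, because it risks scoring differentiating cells as enlarged stem cells. I would add a control RNAi plus DIAP1 group and compare sizes among Delta-positive cells lacking enteroblast markers. If Syndecan depletion still enlarges those cells with DIAP1 on both sides, the claim stands.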